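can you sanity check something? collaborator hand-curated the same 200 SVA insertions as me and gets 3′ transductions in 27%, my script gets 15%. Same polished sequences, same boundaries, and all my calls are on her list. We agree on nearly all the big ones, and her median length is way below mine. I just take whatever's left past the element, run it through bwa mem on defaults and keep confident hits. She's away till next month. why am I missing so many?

You're almost certainly losing the short transductions at the alignment step. SVA transductions can be as short as about 9 bp, often just the source element's own target-site duplication (TSD). By default, bwa mem needs a 19 bp exact seed and an alignment score of at least 30, so anything under 30 bp goes unreported even if it matches perfectly. Somewhat longer pieces can fail through mismatches or low mapping quality. That fits your calls being a subset of hers, the agreement on big ones and her lower median.

You have 30 calls to her 54, so pull out the 24 missing leftovers and tabulate their length without poly(A), whether they mapped, and their MAPQ. Short and unmapped confirms the threshold problem. Longer ones with MAPQ near zero may be repetitive or shared with sibling insertions in the reference. Set aside hits followed by poly(A) or enclosed with an SVA in one TSD pair, since those are probably transduced copies, and look for the origin among the rest. Any long, unmapped ones may come from a source flank absent from your reference, so try CHM13 or your own assemblies.

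To fix it, separate detecting a transduction from finding its source. Trim the terminal poly(A), exclude the new insertion's own TSD, and flag any remaining non-A stretch, ignoring isolated substitutions. Don't require a minimum length or an internal tail. Then search those against a small, unmasked library of the 5 kb downstream of candidate source SVAs, reference and polymorphic, using blastn -task blastn-short with word size 7 and dust off. Expect a true hit to be in the source's orientation and, for a short piece, to start right after its tail, with its TSD.

For pieces of about 20 to 30 bp, you can also try bwa aln, or bwa mem with -k 11 -T 18 -a. Below about 20 bp, genome-wide matches are rarely convincing, so narrow the sources by internal SVA variants and check that position directly. Label unmatched pieces "unresolved".

You needn't wait for her, but don't tune the script until it reaches 27%, since some of her shortest calls could be mutated tails. A-rich pieces match easily by chance, so run shuffled leftovers and unrelated SVA flanks as negative controls. Report rates with and without the short calls, list unresolved candidates separately, and save the disputed few for her return.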